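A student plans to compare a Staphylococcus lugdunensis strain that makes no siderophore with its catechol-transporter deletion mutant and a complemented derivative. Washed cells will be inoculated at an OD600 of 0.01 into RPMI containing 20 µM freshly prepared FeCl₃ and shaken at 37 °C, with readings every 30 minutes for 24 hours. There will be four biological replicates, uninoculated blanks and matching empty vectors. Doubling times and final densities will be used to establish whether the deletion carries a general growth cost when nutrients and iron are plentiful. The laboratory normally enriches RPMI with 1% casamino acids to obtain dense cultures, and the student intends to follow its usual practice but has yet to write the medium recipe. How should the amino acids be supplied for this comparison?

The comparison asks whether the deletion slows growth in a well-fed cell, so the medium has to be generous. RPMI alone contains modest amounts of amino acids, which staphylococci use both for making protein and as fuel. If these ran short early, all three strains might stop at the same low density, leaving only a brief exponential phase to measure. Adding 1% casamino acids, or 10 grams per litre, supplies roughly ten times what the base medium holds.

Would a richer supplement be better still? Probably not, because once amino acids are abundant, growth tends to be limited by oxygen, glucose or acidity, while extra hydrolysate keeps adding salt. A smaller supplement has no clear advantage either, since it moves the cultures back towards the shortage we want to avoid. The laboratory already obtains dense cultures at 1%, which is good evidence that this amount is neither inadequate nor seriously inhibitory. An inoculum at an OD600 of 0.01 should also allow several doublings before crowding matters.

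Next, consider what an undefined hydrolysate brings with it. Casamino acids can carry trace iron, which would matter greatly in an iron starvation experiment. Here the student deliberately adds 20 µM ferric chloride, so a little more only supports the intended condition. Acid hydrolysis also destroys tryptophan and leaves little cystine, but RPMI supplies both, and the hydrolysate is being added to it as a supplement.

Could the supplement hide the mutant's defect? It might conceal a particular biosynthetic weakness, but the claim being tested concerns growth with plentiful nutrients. The opposite possibility is that the supplement creates a difference between the strains. We do not know everything in a hydrolysate, and any catechol-like material in it could carry iron to cells that have the transporter. That would be a real problem in an iron-poor medium, where the parent might grow on this hidden supply while the mutant stalled and appeared generally unfit.

Here every culture receives 20 µM fresh ferric chloride, which should meet its needs through uptake systems that the deletion leaves alone. An additional route to iron offers little advantage when iron is already plentiful, so the comparison does not depend on the supplement being free of carriers. The empty vectors match the plasmid burden, and the complemented strain will help assign any remaining difference to the deletion.

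The student should write the recipe as RPMI with 1% (w/v) casamino acids and 20 µM freshly prepared ferric chloride, use it identically for all three strains, and run the growth curves as planned.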